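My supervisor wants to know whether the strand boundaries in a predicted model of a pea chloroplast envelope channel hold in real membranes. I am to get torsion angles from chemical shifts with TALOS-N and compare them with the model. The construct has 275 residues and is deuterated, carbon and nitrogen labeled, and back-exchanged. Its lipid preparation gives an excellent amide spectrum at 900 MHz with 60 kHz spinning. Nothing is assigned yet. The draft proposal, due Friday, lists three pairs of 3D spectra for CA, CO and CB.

TALOS-N needs shifts from consecutive residues, so the whole comparison depends on getting long assigned stretches. The draft could leave me with about a quarter of the protein in scattered pieces. Its spectra tell me that carbons belong together only because they share an amide position. Among 275 residues, many positions will be shared by accident, and many carbons will look alike. Excellent linewidths do not rule that out.

The change I must make before Friday is to add one whole linking pair while keeping all six spectra. That could get automation to around half the sequence. Asking for many more experiments would probably buy little.

First, I will measure (H)CANH and try the longer experiments briefly to cost them.

Second, I will finish the six and pick the pair. With adequate signal, I want 4D (H)COCANH and (H)(CO)CACONH, perhaps nonuniformly sampled. The same CO/CA combination then appears on a residue's own amide and on the next one. Otherwise, I will take 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH and walk backward and forward through nitrogen shifts. I have no proof that either option is better per hour.

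Third, I will add the library definitions to FLYA and set 0.07 ppm for protons, 0.4 ppm for heteronuclei, a population of 50 and 15,000 iterations. Of ten runs, at least eight must agree on a shift. I will count stretches only if they span two or more residues with at least two backbone atoms assigned apiece.

Fourth, I will feed in different subsets of the lists, since my expectations rest on slim evidence. When extra lists stop helping, I will extend by hand and trace every automated stretch through the spectra, using the 4D pair if I have it.

Finally, I will give TALOS-N only the confirmed shifts. Any strand boundary that falls in a gap will be reported as untested.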